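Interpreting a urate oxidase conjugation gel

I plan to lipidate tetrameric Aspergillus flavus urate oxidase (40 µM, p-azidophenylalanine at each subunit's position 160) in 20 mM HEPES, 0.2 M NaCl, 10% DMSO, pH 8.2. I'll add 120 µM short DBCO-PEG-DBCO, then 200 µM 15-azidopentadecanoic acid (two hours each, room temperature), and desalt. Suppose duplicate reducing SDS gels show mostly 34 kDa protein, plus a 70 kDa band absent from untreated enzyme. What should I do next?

Remake the conjugate using a fatty acid reagent that carries only one DBCO. You can react the azido fatty acid with excess linker, purify the singly substituted product, and add that to fresh enzyme. Then confirm lipidation by intact mass spectrometry.

The 70 kDa band is almost certainly two subunits joined by the linker. It is twice the subunit mass, appears only after treatment, and survives reduction and SDS. Once one DBCO end has reacted, the other has two hours to find a second protein azide before any fatty acid arrives, and an azide within reach on the same tetramer is at a high effective concentration. Your ratio offers little protection. If 40 µM refers to tetramer, there is 160 µM azide for 120 µM linker, and if it refers to subunits, the linker excess is only threefold.

Each bridge uses up two lipidation sites, and desalting will not remove it. Even a modest dimer band matters: if a tenth of the subunits were bridged within tetramers, roughly a fifth of the tetramers would be affected. Size exclusion could remove tetramers joined to each other, but not those bridged internally.

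The dominant 34 kDa band does not establish success either. Linker and fatty acid add only about 1 kDa, so unmodified, linker-only and lipidated subunits run almost together. In the new preparation, look for loss of the 70 kDa band, the expected mass increase and retained enzyme activity.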